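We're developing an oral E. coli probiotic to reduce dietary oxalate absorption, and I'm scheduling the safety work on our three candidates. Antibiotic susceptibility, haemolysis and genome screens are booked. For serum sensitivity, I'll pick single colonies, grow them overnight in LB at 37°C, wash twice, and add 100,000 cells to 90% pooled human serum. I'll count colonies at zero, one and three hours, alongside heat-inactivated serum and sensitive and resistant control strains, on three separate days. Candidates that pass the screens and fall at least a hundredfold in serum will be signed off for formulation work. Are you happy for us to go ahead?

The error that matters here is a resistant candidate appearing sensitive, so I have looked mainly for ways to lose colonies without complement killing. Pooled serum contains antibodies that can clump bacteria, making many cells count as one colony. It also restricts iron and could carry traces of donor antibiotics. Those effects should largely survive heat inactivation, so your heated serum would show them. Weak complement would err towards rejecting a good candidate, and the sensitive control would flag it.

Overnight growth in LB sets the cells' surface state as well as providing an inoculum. Would cells escaping from the gut be in that same state? They would have grown on very different nutrients, and your controls cannot test the difference, because they only show that the serum works.

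Reasoning raises that doubt, but the size and direction of the effect had to be measured experimentally. Some E. coli strains that die in serum after LB will multiply in it after growth in glucose minimal medium. Gut-grown cells tend to resemble the minimal-medium cultures, although the evidence for that is thin and comes from mice. You therefore risk passing a candidate that could survive in blood.

I would not sign off on LB alone. Grow every candidate and control in parallel in LB and in M9 with 0.4% glucose, without yeast extract or casamino acids. Wash them and run your assay directly, on three days as planned. Judge each candidate on its highest survival, and advance only those that pass the screens and fall a hundredfold after both media.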